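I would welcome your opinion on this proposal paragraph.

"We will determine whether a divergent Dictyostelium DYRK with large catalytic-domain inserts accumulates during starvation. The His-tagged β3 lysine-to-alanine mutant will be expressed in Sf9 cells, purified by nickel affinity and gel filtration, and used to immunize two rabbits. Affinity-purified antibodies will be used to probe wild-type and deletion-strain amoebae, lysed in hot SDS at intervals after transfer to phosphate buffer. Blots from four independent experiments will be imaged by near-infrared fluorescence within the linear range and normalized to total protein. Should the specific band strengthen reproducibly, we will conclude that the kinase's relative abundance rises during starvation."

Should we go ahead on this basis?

If the band strengthened in all four experiments without the kinase becoming more abundant, what could have caused it? My first thought is a cross-reacting protein induced by starvation, since Dictyostelium has related kinases and antibodies against Sf9 contaminants could survive affinity purification. But the deletion strain goes through the same time course, so an unrelated developmental protein should appear there too.

The deletion strain cannot reveal a change in how well the real kinase is recognized. DYRKs normally autophosphorylate an activation-loop tyrosine, and the lysine mutant will probably lack that phosphate. Antibodies favouring the unmodified form could then mistake dephosphorylation for accumulation. However, that tyrosine is generally modified once during maturation, and polyclonal antibodies against a large protein should recognize many other epitopes. The inserts could also make the β3 lysine hard to assign, or the mutant might fold poorly, but an immunogen for denaturing blots need be neither inactive nor natively folded.

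I also wonder whether starvation could change recovery, by moving the kinase out of an insoluble compartment or altering protease activity. That would worry me with a mild detergent extract. Lysing whole cells in hot SDS should solubilize nearly all of it and inactivate proteases quickly.

That leaves the denominator. Starving amoebae consume their own protein, so a kinase that is merely spared would rise against total protein without gaining copies per cell. Your conclusion concerns relative abundance, though, which is exactly what this normalization measures. Total protein also avoids relying on a housekeeping protein that changes during development, and imaging within the linear range deals with saturation.

None of these risks seems likely to produce a reproducible false increase in a band that is absent from the deletion strain. I am fairly confident that the design supports the conclusion as worded, and I would go ahead as planned.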